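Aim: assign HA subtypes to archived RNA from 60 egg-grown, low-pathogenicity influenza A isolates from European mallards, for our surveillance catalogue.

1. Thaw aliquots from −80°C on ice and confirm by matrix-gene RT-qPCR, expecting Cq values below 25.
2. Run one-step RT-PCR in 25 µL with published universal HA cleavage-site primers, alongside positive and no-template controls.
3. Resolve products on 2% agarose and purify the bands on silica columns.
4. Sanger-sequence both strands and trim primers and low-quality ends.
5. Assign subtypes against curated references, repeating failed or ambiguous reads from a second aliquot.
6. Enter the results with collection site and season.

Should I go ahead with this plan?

The first place a subtype could be lost is the freezer, through RNA degradation. Egg-grown virus usually gives abundant template, though, and the matrix assay will flag poor aliquots. The cleavage-site amplicon is also short, so modest fragmentation should matter little.

Next I wonder whether the primers could miss some lineages. Mallards carry diverse HA subtypes, and universal primers won't match them all equally. However, template giving a Cq below 25 leaves room for inefficient amplification. A serious mismatch would appear as a matrix-positive sample without an HA band, leaving that isolate visibly unassigned.

Mixed infections are common in ducks, and egg growth or PCR could favour one virus. Two HA products of similar size would be purified together, so a substantial mixture should give overlapping traces and be flagged as ambiguous. A minor component could go unseen, but the aim is to label cultured isolates, for which the dominant HA is a reasonable answer. It would matter more if you were estimating coinfection rates in the birds.

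Does enough sequence survive cleanup and trimming? Fragments of roughly 150 to 300 bases bind standard silica columns adequately, and reading both strands recovers most of the poor sequence at the start of each read. The cleavage motif alone would not reliably identify a subtype, but its flanking sequence differs enough for comparison with curated references. A few egg-adaptive substitutions would not move a sequence into another subtype. Finally, gel purification and sequence matching should exclude chicken-derived products, while the no-template control checks for reagent contamination.

I would go ahead as planned. I am fairly confident that the risk of wrong assignments is low, and that the likeliest shortfall is a few unresolved isolates, which your workflow would already make apparent.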